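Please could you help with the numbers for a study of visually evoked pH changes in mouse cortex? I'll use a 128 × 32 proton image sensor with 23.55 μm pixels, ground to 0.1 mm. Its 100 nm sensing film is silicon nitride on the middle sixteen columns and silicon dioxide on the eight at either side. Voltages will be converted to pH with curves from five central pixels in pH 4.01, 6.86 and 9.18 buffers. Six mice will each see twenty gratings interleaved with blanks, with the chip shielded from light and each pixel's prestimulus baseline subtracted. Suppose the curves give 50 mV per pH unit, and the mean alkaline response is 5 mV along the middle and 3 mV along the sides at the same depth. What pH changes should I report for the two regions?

Dividing both responses by 50 mV per pH unit gives 0.10 in the middle and 0.06 at the sides, suggesting a response 40% weaker at the edges. That conclusion could be wrong even with clean blanks, good shielding and excellent standard curves. Blanks and baseline subtraction deal with drift and offsets, but neither reveals a difference in gain, and all five calibration pixels lie on silicon nitride.

The unchecked step is therefore the transfer of a nitride slope to silicon dioxide. Ordinary scatter among pixels with the same film would probably be a few percent and would largely average out. A different film introduces a systematic error, because sensitivity depends on the surface groups that exchange protons. Nitride typically gives roughly 50 to 58 mV per pH unit, whereas silicon dioxide gives roughly 25 to 40, with a less linear response and often more drift.

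To explain the entire regional difference, the side pixels would need a slope of 30 mV per pH unit, which is well within the expected range. Across that range, their 3 mV response corresponds to roughly 0.075 to 0.12 pH units. The apparent stripe of stronger alkalinisation would follow the film boundary and recur in all six mice, making it look convincingly reproducible.

The middle can be reported as an alkaline shift of 0.10 pH units. The sides should not be reported as 0.06: their likeliest value is also roughly 0.1, but a firm figure requires their own calibration. The oxide pixels should be calibrated separately, ideally pixel by pixel, using several buffers between about pH 6.8 and 7.8 at physiological ionic strength and temperature. Dividing 3 mV by that local slope gives the reportable change. Until then, the side response should remain in millivolts, with no claim of a regional pH difference.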